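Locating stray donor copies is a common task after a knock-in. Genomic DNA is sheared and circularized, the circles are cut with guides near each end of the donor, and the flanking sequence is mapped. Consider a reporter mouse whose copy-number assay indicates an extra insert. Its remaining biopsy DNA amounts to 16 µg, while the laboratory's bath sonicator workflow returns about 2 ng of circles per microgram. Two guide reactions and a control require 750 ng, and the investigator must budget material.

Proportional budgeting suggests 375 µg, but donor mapping shares CIRCLE-seq's dependence on how DNA is broken. Replacing sonication with enzymatic fragmentation can reduce the requirement to a few micrograms per reaction. Because this gain is sparsely documented, measure it before taking another biopsy. Digest about 4 µg of EDTA-free DNA to 300 bp, complete circularization, and calculate the fraction of input recovered. Divide 750 ng by that fraction, and resample only if the stock cannot cover it. Confirm mapped insertions by junction PCR, since many may prove false.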